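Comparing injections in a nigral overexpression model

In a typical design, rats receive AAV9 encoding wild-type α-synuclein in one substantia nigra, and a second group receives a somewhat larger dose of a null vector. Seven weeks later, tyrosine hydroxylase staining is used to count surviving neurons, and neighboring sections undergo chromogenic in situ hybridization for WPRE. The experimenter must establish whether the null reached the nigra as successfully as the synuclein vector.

Judge delivery by where the label lies. Lacking an open reading frame, null RNA tends to form faint puncta, whereas synuclein RNA fills cells. Densitometry can therefore favor the synuclein group despite its lower dose and neuron loss. Trace the territory containing labeled cells through serial sections, counting isolated puncta, and divide its area within the nigra by total nigral area. For quantitative confirmation, assay vector DNA in additional rats before degeneration begins. Because supporting evidence is limited, confirm both staining patterns in pilot sections.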